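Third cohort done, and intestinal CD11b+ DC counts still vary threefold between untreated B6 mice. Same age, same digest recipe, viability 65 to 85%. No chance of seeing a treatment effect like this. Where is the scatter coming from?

Most likely it's cell recovery during the prep. The same recipe doesn't give the same extraction, and 65 to 85% viability suggests uneven handling, especially as the cells you destroy never get counted. Check your existing files by plotting DC counts against total live CD45+ counts. If they track together while DC frequency stays steady, it's recovery or counting. Then plot against processing order, day and cage.

For recovery, the usual culprits are leftover fat and mucus, EDTA carried into the collagenase, uneven mincing and tissue waiting its turn. Take a fixed anatomical segment, rinse twice after EDTA, and use one enzyme lot, prewarmed, with identical volume, shaking and timing. Handle four to six mice at once, and stop each digest with cold buffer. Skip Percoll if you use it, and add counting beads to an unwashed aliquot of the digest for a CD45 count, then multiply by the DC frequency from your full stain.

If DC frequency swings too, suspect sampling or gating. Peyer's patches, colonic patches and small follicles change the mix, and a high B cell fraction gives them away. Remove visible patches consistently. Macrophages also greatly outnumber CD11b+ DCs, so slight leakage inflates the count. Exclude CD64+ and Siglec-F+ cells, require CD26, and collect at least 1,000 DC events. If this is colon, add CD14 to help separate CD14+ CD26− macrophages that lack CD64 from CD14+ CD26+ DCs, though they're unlikely to explain a threefold spread.

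If values cluster by cage, sex or supplier, some of it is biological, probably including microbiota. Use one sex and source, mix bedding beforehand, and spread treatments across cages and prep days.

Before another cohort, split the segment lengthwise from three or four mice, digest the halves separately and stain each in duplicate. Disagreeing duplicates implicate staining or counting, disagreeing halves implicate the prep, and matching halves from differing mice point to biology.

If scatter persists, make frequency among CD45+ cells your main readout, provided treatment doesn't shift other leukocytes, and confirm on sections. Analyse log counts with day as a block, and size groups from that variance.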